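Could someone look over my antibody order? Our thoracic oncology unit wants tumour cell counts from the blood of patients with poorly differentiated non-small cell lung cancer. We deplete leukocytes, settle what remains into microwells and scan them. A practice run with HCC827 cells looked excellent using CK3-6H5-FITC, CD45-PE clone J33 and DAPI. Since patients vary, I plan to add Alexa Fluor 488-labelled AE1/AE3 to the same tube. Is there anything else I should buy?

I would buy all three cytokeratin clones unconjugated, together with an Alexa Fluor 488 secondary specific for mouse IgG1, and CD45-PE clone 5B1.

Your planned addition deals with variation in which keratins a tumour makes. Tumours also vary in how much they make, and at the low end even pooled conjugates can leave roughly 90% of cells uncounted. A practice line that stains brilliantly gives no warning. A secondary layer helps because several dye-carrying antibodies attach to every primary.

The CD45 swap is essential. J33 is IgG1, so the secondary would coat it and turn residual leukocytes green. Clone 5B1 is IgG2a and escapes this, provided nobody substitutes an ordinary anti-mouse IgG.

Make up PBS with Fc receptor block, 0.05% Tween 20 and 1% BSA as your staining buffer, and keep things at room temperature. When the cells are in the wells, fixed and permeabilised, leave the primaries on for 30 minutes, titrating from 5 µg/mL. Rinse three times. Combine the secondary at 10 µg/mL with 5B1 at about 1:11 and DAPI at 0.5 µg/mL, and leave that on for 20 minutes. Rinse another three times and scan. A tumour cell needs a nucleus, cytokeratin signal and no CD45.

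Also get hold of a lung line with very little cytokeratin. Pick your dilutions, exposure times and cutoffs to separate it from unspiked donor cells and from a control with the primaries left out. Spike each line at about 10, 100 and 1,000 cells, several times over, confirm linearity, and quote 100 × detected / spiked as recovery. If too few turn up, a count before staining and a side-by-side of the two stains will distinguish handling losses from weak signal.

Don't promise the clinic every cell. Depletion loses some, and no secondary reveals a cell without keratin. The evidence mostly concerns cultured lines and the recipe as a whole, so repeat the spikes if you alter any part.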